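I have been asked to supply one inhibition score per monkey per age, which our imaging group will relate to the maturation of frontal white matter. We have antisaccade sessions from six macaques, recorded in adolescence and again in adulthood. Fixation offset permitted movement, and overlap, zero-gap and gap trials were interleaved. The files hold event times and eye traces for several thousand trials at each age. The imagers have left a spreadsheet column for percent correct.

What would that column mean? It blends reflexive capture, lapses of the rule and when the animal chose to move. White matter could end up correlating with a habit of waiting.

I need accuracy as a function of processing time, meaning saccade onset minus cue onset. The gap trials are precious because the go signal preceded the cue, so I must keep their fast responses. For each monkey and age, I will pool conditions and compute correct / (correct + errors) in sliding 30 ms bins.

I expect chance performance first, a dip near 100 ms, then recovery. The 160–250 ms errors common in unhurried humans should not set my window.

My main score will be the time at which the fitted rise reaches 75%. I will also send the dip below chance and the error rate on each curve's own plateau, all with bootstrap intervals. Where 70–170 ms is barely sampled, I can offer only lapses.

Findings differ between labs, so I will verify this shape in every animal. I also need the training logs, since practice could resemble maturation.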